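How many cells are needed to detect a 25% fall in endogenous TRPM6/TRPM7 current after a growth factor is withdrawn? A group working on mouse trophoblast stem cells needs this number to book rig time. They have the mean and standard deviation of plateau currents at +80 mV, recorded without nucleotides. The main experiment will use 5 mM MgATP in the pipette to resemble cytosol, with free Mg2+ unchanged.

The number depends on the amplitude in the final solution, so derive that first.

As the pipette dialyses the cell, MgATP inhibits the channels. Although overexpressed heteromers are reported to be insensitive, native TRPM6 merely shifts the IC50 from about 1.5 to 3.2 mM. A nucleotide-free mean I0 therefore becomes

I = I0 / (1 + ([MgATP]/3.2)^1.8),

with concentration in mM. At 5 mM, I is about 0.3 × I0. The difference to detect is then d = 0.25 × I, or roughly 0.075 × I0.

For 80% power at a two-sided 5% significance level, each group needs approximately n = 16 × (s/d)^2 cells, where s is the standard deviation in that solution.

If all scatter shrank with the current, n would stay the same. Leak and recording noise do not shrink, however. If they dominated, a threefold smaller signal would require about ten times as many cells.

The curve gives only a starting estimate. Alternate pilot recordings at 0 and 5 mM, read the plateaus near 400 seconds, and calculate n from the 5 mM mean and variance.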